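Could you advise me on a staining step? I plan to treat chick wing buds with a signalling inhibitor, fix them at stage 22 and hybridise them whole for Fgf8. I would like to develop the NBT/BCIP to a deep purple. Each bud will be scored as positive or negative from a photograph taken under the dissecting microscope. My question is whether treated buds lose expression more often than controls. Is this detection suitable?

Yes, it is. Heavy Fgf8 stain causes trouble when wing bud scans are warped onto a reference, where signal from the ridge spreads into mesenchyme and falsely overlaps other genes. Your result is a yes or no from a photograph, which needs neither registration nor an exact boundary.

Process treated and control embryos together, develop them for the same time until the control ridges are deep purple, and photograph them under the same lighting. Score the pictures without knowing the treatment, and compare the proportion of positive buds. Go ahead with NBT/BCIP.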